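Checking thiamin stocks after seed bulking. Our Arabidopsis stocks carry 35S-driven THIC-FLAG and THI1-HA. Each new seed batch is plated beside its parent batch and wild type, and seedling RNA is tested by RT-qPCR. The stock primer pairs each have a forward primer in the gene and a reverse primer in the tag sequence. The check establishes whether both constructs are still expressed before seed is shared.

Use the ordinary comparison with the parent. Lines carrying both genes can be misjudged when an assay counts native and introduced transcripts together, because reduced native expression can conceal active transgenes. Our primer pairs require the tag, so each signal already belongs to the construct alone.

1. Harvest all batches at the same age and hour, so that sampling differences are not mistaken for changes in the stock.
2. Confirm that wild type and reactions lacking reverse transcriptase give no product. These controls reveal cross-amplification and contaminating DNA.
3. Subtract the reference gene's Ct from each target's Ct to obtain ΔCt. This corrects for cDNA input.
4. Subtract the parent's ΔCt to obtain ΔΔCt, and calculate 2^(−ΔΔCt), provided both assays amplify with nearly 100% efficiency. The parent is the calibrator because wild type has no tagged transcript.
5. Release batches that match the parent within replicate variation. Hold any with a repeatable loss of signal, since that reflects a real loss of construct expression.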